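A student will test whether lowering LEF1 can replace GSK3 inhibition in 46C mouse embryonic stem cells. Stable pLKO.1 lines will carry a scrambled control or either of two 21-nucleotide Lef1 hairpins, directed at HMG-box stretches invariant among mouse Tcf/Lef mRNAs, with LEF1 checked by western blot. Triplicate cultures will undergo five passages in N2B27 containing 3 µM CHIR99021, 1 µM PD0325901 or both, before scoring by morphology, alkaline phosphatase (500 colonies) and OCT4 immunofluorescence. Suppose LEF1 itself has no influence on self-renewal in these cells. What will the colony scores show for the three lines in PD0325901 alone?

PD0325901 alone maintains these cells poorly, because TCF3 (Tcf7l1) continues to repress pluripotency genes. CHIR99021 works largely by relieving that repression. If the hairpins affected only LEF1, all three lines would differentiate. However, both target sequences shared across the family, so both should also silence Tcf3, mimicking CHIR99021. Their agreement and the LEF1 blot would not expose this, so the student needs Lef1-specific hairpins and a TCF3 blot.

The scrambled line should give few undifferentiated colonies, while both hairpin lines should retain many more compact, alkaline phosphatase-positive, OCT4-positive colonies, depending on knockdown strength. This will look like a LEF1 effect but will come from loss of TCF3.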